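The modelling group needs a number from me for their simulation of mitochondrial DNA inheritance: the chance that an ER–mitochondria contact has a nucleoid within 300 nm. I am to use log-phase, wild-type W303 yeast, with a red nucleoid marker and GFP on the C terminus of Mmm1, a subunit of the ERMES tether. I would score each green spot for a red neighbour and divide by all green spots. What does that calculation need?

My denominator must contain only contacts. In W303, about a quarter of cells with C-terminally tagged Mmm1 have spots away from mitochondria, without detectable ERMES partners, for reasons still unsettled. Including those would pull my probability down, and the simulation would inherit the error. Nucleoids don't outline mitochondria, so I would need a matrix marker to check the Mmm1 spots before calling them contacts. Since that means building a strain anyway, I'll tag the ERMES subunit Mdm34 instead, C-terminally at its native locus, and image it with both nucleoid and matrix markers.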